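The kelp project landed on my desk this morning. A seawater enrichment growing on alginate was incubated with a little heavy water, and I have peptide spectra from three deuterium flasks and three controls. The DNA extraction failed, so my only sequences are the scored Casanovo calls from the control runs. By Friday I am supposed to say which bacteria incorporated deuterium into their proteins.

I'll put only calls scoring above 0.99 into the database, then search them intact at 1% FDR. Keeping more feels safer, but doubtful calls include equal-mass misreadings that can take spectra away from the correct peptides. Once that happens, no tidying of the hit list returns the deuterium signal to its owner. Being strict can therefore leave me with more correct labeled peptides overall. This threshold isn't established for my culture, so I'll search again on either side of it and compare replicated labeled peptides matching plausible marine bacteria.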